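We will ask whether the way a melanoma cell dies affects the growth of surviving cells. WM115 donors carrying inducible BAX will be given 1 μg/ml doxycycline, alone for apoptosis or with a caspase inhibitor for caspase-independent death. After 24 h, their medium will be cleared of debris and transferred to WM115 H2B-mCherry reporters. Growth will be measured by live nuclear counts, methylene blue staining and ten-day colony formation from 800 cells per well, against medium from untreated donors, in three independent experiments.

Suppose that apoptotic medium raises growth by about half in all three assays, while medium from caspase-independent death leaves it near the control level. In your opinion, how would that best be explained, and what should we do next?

The three assays agree, and nuclear counts show that the gain reflects more cells, not merely larger ones. Because debris was removed, the activity is probably soluble or carried in small vesicles.

Doxycycline travels with the medium and is absent from the untreated control, so could it be driving growth? Both death conditions receive the same dose, however, and only one stimulates the reporters. At 1 μg/ml, any direct effect should also be small and more likely to slow growth. Doxycycline is therefore not a credible explanation for a 50% increase confined to apoptotic medium.

The informative difference is caspase activity. Executioner caspases do more than dismantle a cell: they also trigger the release of signals, including prostaglandin E2, that can encourage neighbouring cells to divide. These assays do not identify the signal, but they fit that kind of mechanism.

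The best explanation is that apoptotic WM115 cells release a growth-promoting factor in a caspase-dependent way. Next, we should use EdU incorporation and a death marker to distinguish faster division from better survival, and add the caspase inhibitor to apoptotic medium after collection to confirm that it acts on the donors. We should then characterise the activity by heat treatment and size fractionation, measure prostaglandin E2, and test whether inhibiting cyclooxygenase in the donors removes the growth advantage.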